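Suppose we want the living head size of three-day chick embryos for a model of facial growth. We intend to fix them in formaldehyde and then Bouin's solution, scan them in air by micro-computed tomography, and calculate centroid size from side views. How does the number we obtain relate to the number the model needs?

If processing multiplies every distance by r, it also multiplies centroid size, the root of summed squared distances from the centroid, by r. Hence fresh size = processed size / r, with no cube root. Averaging more heads never removes r.

In soft embryonic mouse heads, this fixation can leave r near three quarters. Labs' results differ, and for chicks this is a risk to test. Photograph six to ten submerged, fresh and after scanning, and calculate each processed-to-fresh ratio. Compare shapes separately, since division cannot repair distortion. If the ratios agree, first try dividing by their mean.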